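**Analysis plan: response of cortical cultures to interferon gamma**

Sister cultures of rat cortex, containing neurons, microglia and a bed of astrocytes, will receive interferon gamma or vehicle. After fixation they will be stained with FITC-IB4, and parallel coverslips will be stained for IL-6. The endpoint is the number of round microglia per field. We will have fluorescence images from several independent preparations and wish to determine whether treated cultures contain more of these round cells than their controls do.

**Basis of the measurement.** Images of this kind arise because the lectin stains round microglia strongly and leaves ramified ones close to background. That makes it unsuitable for total numbers, which require Iba1 or CD11b. Our endpoint, however, includes only round cells. The cells that stain poorly are ones we would exclude anyway, so the lectin count fits the question.

**Procedure.** Sister cultures will be stained in one batch and imaged with unchanged settings, using at least ten random fields per culture. Files will be coded before scoring. One set of intensity and size limits will define a round, bright cell throughout. Each treated culture will be compared with the vehicle control from the same preparation.

**Interpretation.** An increase will be reported as more round microglia per field. That statement holds whether the cells arose by division or by a change of shape, and we will claim neither. The count omits intermediate forms, so it does not capture all activation, and any activation claim will draw on the IL-6 staining.

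We will proceed with the thresholded IB4 count as the primary analysis.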